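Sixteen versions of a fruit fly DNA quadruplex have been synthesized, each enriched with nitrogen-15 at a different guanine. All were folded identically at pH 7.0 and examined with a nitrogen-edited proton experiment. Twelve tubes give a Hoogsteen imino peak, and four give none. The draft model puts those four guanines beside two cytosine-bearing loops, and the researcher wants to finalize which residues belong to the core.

A label reports only if its imino is both protected and sufficiently narrow. Hence positive sites equal 4N − h, for N quartets and h broadened sites. A capping C•C pair undergoing protonation exchange can make h four, so twelve positives fit either three or four quartets.

Cooling need not bring h to zero. Instead, titrate the folded tubes across pH 4.5–9.4, including 5.0 and 5.8, without reheating, and divide the fullest count at one pH by four. Precedent is slight, so use unedited spectra to verify that the fold and conformer ratios stay unchanged.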